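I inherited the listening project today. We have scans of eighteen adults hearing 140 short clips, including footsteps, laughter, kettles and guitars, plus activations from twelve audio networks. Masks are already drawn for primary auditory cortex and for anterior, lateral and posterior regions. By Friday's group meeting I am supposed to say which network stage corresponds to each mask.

My instinct is to fit ridge models and bootstrap the listeners. But every resample would inherit ridge's freedom to ignore features that cortex lacks. Representational similarity analysis (RSA) penalizes those features, so it could pick a different layer just as consistently. I need both.

For ridge, I'll find each voxel's best layer by reliability-corrected, held-out squared correlation, then take each listener's median within each mask. For RSA, I'll compute one minus Pearson's r between clip patterns and choose the layer whose dissimilarities best match the mask's by Spearman correlation. For networks that beat a filterbank baseline, I'll rescale layers from zero to one and average over listeners.

Then comes the comparison that decides my slide. Across network-mask pairs, how well do depths correlate between metrics, and how well between two groups of nine listeners within each metric? If the groups disagree, I have noise. If they agree far better than the metrics do, more scanning probably won't help.

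On Friday I'll name layers only where both methods concur and tag the rest by metric. I may only be able to say that non-primary cortex maps deeper, provided signed-rank tests across networks support that both ways.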